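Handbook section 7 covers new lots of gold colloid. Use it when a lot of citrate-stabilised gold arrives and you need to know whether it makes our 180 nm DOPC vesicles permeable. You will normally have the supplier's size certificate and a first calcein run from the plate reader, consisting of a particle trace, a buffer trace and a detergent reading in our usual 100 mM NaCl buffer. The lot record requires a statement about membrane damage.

Do not complete the record until you have also run the lot in sucrose. Gold that causes rapid release in saline can cause almost none in low salt, and a flat buffer trace cannot expose an effect that requires both salt and particles.

1. Encapsulate 50 mM calcein in 3 mM citrate, then remove outside dye by size exclusion in buffered sucrose. This keeps NaCl out of the stock.
2. Make two media, one with sucrose and one with NaCl, sharing buffer and pH. Adjust both to the measured osmolarity of the vesicle contents, so that osmotic stress cannot explain a difference. Do not default to 500 mM sucrose, which has more than double the osmolarity of 100 mM NaCl.
3. Collect four time courses, covering each medium with and without gold. Use one vesicle batch and one particle-to-lipid ratio. This is the essential step, because it shows whether the gold needs added salt.
4. Run a further pair, with and without gold, omitting both osmolytes. This checks for protection by sucrose while accounting for osmotic leakage.
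5. Add Triton to define full release, and convert each reading F to a percentage with 100 × (F − Fblank)/(FTriton − Fblank). Take the blank from the same medium, since baselines can differ. Mix gold with free calcein to check that quenching is not hiding release.
6. Use electron microscopy, light scattering and the plasmon peak to assess binding and aggregation in both media. Small particles can cluster on a membrane and bend it without letting dye out.

Enter "salt-dependent leakage" if only saline gives release, and "added salt not required" if both media do. Keep the saline result, since it bears on physiological conditions. Do not enter a mechanism, as none is established. The salt effect has been checked over very few conditions, so test each particle size separately.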